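To learn how angiotensin II regulates a fat-processing enzyme, physiologists treat pieces of rat visceral fat in culture. Tissue taken from fed animals midway through the light period responds, whereas tissue taken after fasting seems inert, probably because a signalling protein has run low. Uniform handling in the dish cannot cancel what happened before collection, which also matters when you book work with us.

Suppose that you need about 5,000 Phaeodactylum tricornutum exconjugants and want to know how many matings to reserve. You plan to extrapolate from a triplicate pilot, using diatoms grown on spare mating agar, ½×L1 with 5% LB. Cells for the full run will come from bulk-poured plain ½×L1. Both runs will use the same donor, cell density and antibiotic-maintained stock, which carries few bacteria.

This forecast assumes that differently raised cells are interchangeable, although nutritional states can persist through a procedure. Your growth plates are equivalent to the rat's feeding schedule, and mating to the hormone treatment. For this diatom, the pilot would overpredict, leaving you with around half your target.

Grow recipients for both runs on ½×L1 with 5% LB. It approximately doubles cells per plate and also exconjugants per cell, perhaps by changing their physiology. Evidence is confined to one strain, but sparse resident bacteria don't rule it out. Allow four days at 18°C under lights, examine for bacterial overgrowth, and resuspend at 5 × 10⁸ cells/mL. Then divide 5,000 by the pilot's mean colonies per mating, and book that many with a margin for variation.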